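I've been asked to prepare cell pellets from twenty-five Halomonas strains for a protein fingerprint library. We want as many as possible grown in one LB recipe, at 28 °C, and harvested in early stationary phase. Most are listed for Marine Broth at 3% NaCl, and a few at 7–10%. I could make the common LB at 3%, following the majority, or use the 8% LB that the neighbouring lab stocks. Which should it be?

Following the majority sounds sensible, but those votes were all cast in another medium. I'd be assuming that a preference travels with the strain, when it can depend just as much on what else is in the flask. If it shifts, the most popular old value needn't be the most inclusive new one.

Here the strains at risk are the very ones I'd be trying to accommodate, those listed at 3%. If some refused LB at that level, I would probably blame magnesium and accept gaps in the library.

Reasoning alone won't give me the direction, and the mechanism is unknown. It is simply a fact about Halomonas that its salt requirement is often higher in LB than in Marine Broth. A failure at matched NaCl therefore can't be read as a missing nutrient. LB at 8% suits roughly four strains in five, including most of the low-salt strains that fail when matched.

I'll take the 8%, after checking that it means 80 g NaCl per litre in total, premix included. Every strain gets tested, since close relatives are poor guides to each other. I'll allow 14 days from frozen, with Marine Broth controls, and subculture in the same LB before harvesting. Holdouts get 2%, then their listed level, and each pellet's record will give medium and NaCl together.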